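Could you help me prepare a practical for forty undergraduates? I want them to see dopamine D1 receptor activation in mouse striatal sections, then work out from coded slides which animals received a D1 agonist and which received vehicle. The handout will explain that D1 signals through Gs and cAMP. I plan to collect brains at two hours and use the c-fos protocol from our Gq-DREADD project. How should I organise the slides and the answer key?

Choose the stain before you write the key, because Gs signalling can occur without visible c-fos. In mouse AgRP neurons, a Gs-DREADD raises phosphorylated CREB (pCREB) at two hours without detectably raising c-fos. Native D1 receptors in striatum could well behave differently, but if they do the same under your conditions, students will label treated mice as controls.

Give about three mice your agonist and three vehicle, with matched feeding and handling, and collect at your intended time. Stain adjacent sections for pCREB, the first candidate, and for c-fos, including known positive tissue for both. Identify D1 cells with a reporter or co-stain, and score the percentage positive for each marker in each mouse.

Use the difference and the variation between mice to decide how many brains to prepare. If neither marker separates the groups, revisit dose and timing before concluding anything about the receptor. Build the class slides and key around pCREB if it separates them clearly, and use c-fos only if your pilot shows that it also follows treatment.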